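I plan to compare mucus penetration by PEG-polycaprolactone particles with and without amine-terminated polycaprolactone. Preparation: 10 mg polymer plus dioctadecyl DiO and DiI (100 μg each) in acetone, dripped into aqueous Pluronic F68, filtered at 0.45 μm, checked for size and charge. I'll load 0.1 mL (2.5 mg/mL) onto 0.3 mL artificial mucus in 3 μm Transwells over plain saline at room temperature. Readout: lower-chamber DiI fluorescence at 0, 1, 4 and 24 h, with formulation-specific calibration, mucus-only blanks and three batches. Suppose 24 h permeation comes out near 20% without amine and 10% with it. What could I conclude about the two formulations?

Your readout follows DiI, so I first considered whether dye could travel without particles. With two C18 chains it is practically insoluble in saline, and F68 is a poor solubiliser at room temperature, so transfer is unlikely to account for 10 to 20% of the dose. Separate calibrations cover brightness differences between the formulations.

Bulk movement matters more for the absolute figures. A 100 nm particle diffuses roughly 1 mm a day even in water, while your mucus would be about 3 mm deep in a 12-well insert, so mixing or seepage probably contributes. That would carry both formulations alike, however, and would tend to narrow their difference. The amine particles could also stick to the filter, but 3 μm pores offer little binding surface compared with the anionic mucin above them. A run without mucus would confirm this.

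Provided the sizes are similar, you could conclude that the amine formulation crosses this artificial mucus about half as well over 24 hours, most plausibly because its more positive surface adheres to mucin. Report that as a relative result for this setup, without converting the percentages into diffusion coefficients or airway or gut penetration rates.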